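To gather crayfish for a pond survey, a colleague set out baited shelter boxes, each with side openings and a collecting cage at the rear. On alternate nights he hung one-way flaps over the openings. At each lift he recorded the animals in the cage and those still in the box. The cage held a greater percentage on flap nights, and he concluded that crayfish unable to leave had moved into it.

That conclusion needs the actual numbers. Emptier boxes can lift the percentage by 20 points or so even while cage catches slip. He should calculate flap-to-open ratios, with intervals, for nightly cage, box and total counts. His explanation is plausible if cage catches grew and totals held. If box counts fell without a cage increase, no improvement is shown, and the flaps may have deterred entry. Evidence for this effect comes from mosquitoes and is mixed across labs, so he must check it in his pond.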